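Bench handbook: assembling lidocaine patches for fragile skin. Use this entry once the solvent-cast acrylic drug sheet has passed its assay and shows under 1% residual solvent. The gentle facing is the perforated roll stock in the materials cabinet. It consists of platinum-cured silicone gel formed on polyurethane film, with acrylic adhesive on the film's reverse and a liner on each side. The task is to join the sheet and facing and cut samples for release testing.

Laminate this stock in the ordinary way. Lamination causes trouble when cured silicone gel is pressed against an acrylic matrix, because it grips weakly and can stay on the skin at removal. That construction calls for coating liquid silicone onto the dried matrix and curing it there. Here the gel is already anchored to polyurethane, and the new joint is acrylic against acrylic.

1. Identify the acrylic side of the facing from the supplier's drawing, because the gel must end up toward the skin.
2. Secure the drug sheet flat with its matrix exposed, so that it cannot crease.
3. Remove only the liner on the acrylic side, which keeps the gel clean.
4. Roll the facing onto the matrix from one edge, since trapped air reduces contact. No oven step is needed, because the gel is already cured.
5. Cut samples with equal numbers of perforations, because open area can affect delivery.
6. Press a spare onto a test plate and peel it off to confirm sound assembly, then submit the others for release testing.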